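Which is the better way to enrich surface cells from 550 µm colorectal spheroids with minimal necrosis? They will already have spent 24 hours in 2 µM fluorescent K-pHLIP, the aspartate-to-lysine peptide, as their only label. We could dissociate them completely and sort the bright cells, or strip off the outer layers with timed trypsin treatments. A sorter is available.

Best answer: Equating bright with superficial is risky when a label can collect in the interior over a long incubation. Active pHLIP variant 3 does so at this dose and time, giving a moderate rim, a trough around 50-100 µm and a much brighter core, probably because acid-inserted peptide is retained.

That reversal requires acid-driven insertion, which your peptide's lysine substitutions prevent. K-pHLIP labels roughly the outer 50 µm, apparently by adsorption, and leaves the core unlabelled. Your bright cells are therefore the ones you want, and there is no need to work out stripping times. Wash, dissociate and sort the bright fraction as usual.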